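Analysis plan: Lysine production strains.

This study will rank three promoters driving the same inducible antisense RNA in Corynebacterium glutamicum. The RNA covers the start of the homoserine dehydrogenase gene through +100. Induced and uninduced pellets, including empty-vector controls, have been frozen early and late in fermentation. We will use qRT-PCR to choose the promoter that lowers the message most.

Ranking will rest on an amplicon from about +15, within the antisense target, to about +190, beyond it. Downstream sequence can remain abundant after the paired site is cut, which could make every promoter seem ineffective. An amplicon contained within the target would instead detect the construct and penalize strong expression.

Secondary assays will cover +250 to +370, each later operon gene, and the antisense's transcribed vector-insert junction. All will use random-primed cDNA from DNase-treated RNA.

We will tabulate 2^(−ΔΔCt) by amplicon and harvest, taking ΔΔCt as the induced-minus-uninduced difference in reference-subtracted Ct.

Rankings will be accepted only if the primary assay ignores chromosome-free plasmid, is unaffected by inducer in empty-vector cells, and returns the linear mean when induced and uninduced RNAs are pooled equally before reverse transcription.

Because localized depletion has limited support and is not seen by every lab, we will check for it by comparing positions. Reduced neighboring genes will be flagged as possible contributors to yield. Strains expressing antisense without any RNA loss will undergo enzyme assays.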